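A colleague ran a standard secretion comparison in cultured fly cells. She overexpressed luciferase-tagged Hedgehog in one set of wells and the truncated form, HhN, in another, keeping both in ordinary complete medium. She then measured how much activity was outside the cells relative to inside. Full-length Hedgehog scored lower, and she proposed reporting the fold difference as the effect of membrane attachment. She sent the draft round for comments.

That fold difference risks blaming the anchor for retaining molecules that have no anchor yet. Hedgehog acquires cholesterol during self-cleavage, and fly cells depend on their medium for sterols. Overexpression can outrun what serum provides, leaving luminescent precursor inside the endoplasmic reticulum. HhN skips this reaction, so the gap widens.

She should rerun both constructs with water-dispersible cholesterol present from the end of transfection through harvest, including all medium changes. The supplier's 1× strength, begun five days before induction, is a reasonable start. Testing zero, half, normal and double strength will reveal the lowest harmless dose at which cleavage plateaus. She can follow cleavage by blotting lysates for the signalling domain and calculating f = processed/(processed + precursor), ideally with a carrier control.

A shortage is indicated if cholesterol boosts cleavage and release of full-length protein without boosting HhN release. The revised draft should give dose, f and the medium-to-lysate ratio. It should also drop the claim to quantify attachment, since the two proteins move through the cell differently even when cholesterol is plentiful.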